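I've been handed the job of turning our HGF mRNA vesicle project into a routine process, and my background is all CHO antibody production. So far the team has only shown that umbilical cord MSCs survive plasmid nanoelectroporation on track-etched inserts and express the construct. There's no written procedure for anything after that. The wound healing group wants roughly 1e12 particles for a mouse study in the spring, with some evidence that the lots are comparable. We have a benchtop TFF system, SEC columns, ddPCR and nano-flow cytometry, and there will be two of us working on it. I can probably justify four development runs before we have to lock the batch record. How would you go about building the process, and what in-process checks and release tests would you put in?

I'd first establish that the vesicles carry active HGF mRNA, and at what yield, since insert capacity may be your bottleneck. Bank one donor's cells, fix the passage, and agree whether 1e12 includes repeats. Plan on double for testing and losses.

- In run one, collect and replace serum-free medium every 4 hours from pulsing to 32 hours, and compare a few pulse settings on parallel inserts. Keep the earliest medium, since vesicle mRNA can peak around 8 hours, then fall while expression and secretion stay high. Plan on pooling 0 to 16 hours, but your cells may differ, so stop when further intervals add many particles but few HGF copies.
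- In run two, develop clarification, Benzonase treatment, 300 kDa TFF and SEC, tracking particles and copies throughout, especially across sterile filtration.
- Use runs three and four to repeat the process at scale, test freezing at −80°C and set provisional limits.

In process, record confluence, delivered current, wash and harvest times from the pulse, viability (aim above 85%), cellular HGF transcript, transmembrane pressure and step yields.

For release, test:

- Count, size and CD63/CD81 by nano-flow, plus particles per microgram of protein.
- RNase-protected HGF copies and residual plasmid by ddPCR.
- Sterility, mycoplasma and endotoxin.
- HGF production in recipient cells against mock EVs, with a translation-blocked control because HGF protein can carry over.

Keep run three as your reference, aiming initially for loading and potency within twofold. If yield or consistency falls short, pool passing sublots into one study lot. Have one person start the potency assay now, as it usually takes longest.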